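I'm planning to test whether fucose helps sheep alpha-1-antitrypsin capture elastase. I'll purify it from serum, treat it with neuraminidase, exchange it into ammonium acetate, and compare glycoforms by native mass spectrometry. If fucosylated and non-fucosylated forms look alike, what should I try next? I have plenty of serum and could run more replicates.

Your assay uses an abbreviated molecule, and interactions often weaken when supporting parts are gone. A mutant gene activator can seem dead on an isolated DNA repeat yet work on the full promoter, possibly helped by neighbouring factors.

Your fucose may similarly need the sialic acids you remove. In human M1V antitrypsin, core fucose survives neuraminidase but its binding advantage vanishes, probably because it acts through those tips. For sheep that is only a suspicion, but replicating digested samples could just repeat a false negative.

Test the digestion itself next. Give untreated and fully desialylated aliquots the same substoichiometric elastase dose, in three independent experiments. Compare complex-to-free ratios for resolved peaks 146 Da apart. A difference confined to untreated protein would show that digestion hid the effect.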